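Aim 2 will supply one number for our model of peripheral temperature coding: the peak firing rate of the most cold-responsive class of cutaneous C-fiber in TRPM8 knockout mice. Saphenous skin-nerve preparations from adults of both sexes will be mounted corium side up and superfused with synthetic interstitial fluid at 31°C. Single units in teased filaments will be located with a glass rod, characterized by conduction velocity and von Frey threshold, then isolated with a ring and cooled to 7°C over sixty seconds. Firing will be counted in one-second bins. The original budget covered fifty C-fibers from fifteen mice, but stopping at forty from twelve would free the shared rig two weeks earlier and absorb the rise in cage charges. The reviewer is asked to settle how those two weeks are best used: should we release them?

On precision alone, the case for stopping is good. With similar class proportions and variability, reducing fifty fibers to forty widens the standard error by about 12%, which is unlikely to matter much to the model. That reasoning holds only if the sample can contain the class whose firing rate is wanted.

The stimulus raises little concern. Cooling from 31°C to 7°C spans innocuous and noxious cold, and although peak rate depends on ramp speed and bin width, a sixty-second ramp and one-second bins give a usable definition. Mounting the corium side up is standard, and twelve mice rather than fifteen still allows both sexes to be represented.

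The search method is more serious. A unit is cooled only after it has responded to a glass rod, so mechanically insensitive fibers are largely excluded. In normal mouse skin, these include the dedicated cold receptors that typically fire much faster during cooling than mechanically sensitive C-fibers do. Many depend on TRPM8, so the knockout might silence them and leave a mechanically sensitive class as the strongest responder. However, some cold transduction persists without TRPM8, and which class then responds most strongly is exactly what the aim must establish. This protocol cannot distinguish a silenced class from one that was never sought. It therefore risks supplying a precise rate for the wrong class, and ten more fibers found with the rod would not reduce that risk.

The two weeks should be kept and used for a search that does not require mechanical sensitivity, even though this forgoes the saving on cage charges. The remaining three mice should go to locating units electrically and with a cold probe, followed by the same characterization and ramp, preferably at the start of the aim so that any vigorous mechanically insensitive class can be pursued in the other twelve. Confidence is high that the present search has this blind spot, while its effect on the final number remains unknown.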